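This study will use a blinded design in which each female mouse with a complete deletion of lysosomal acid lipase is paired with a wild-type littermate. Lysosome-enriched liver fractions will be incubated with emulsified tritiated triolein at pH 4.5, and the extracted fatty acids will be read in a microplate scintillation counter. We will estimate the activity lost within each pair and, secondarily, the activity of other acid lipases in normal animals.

Fractions lacking this enzyme give nearly wild-type rates when phosphatidylcholine alone carries the substrate. The primary analysis will therefore use 300 µM triolein emulsified with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar), as the negatively charged lipid reveals the deficiency. The endpoint will be each pair's blank-corrected ratio of knockout to wild-type activity.

Secondary wells will use phosphatidylcholine only. Because lysosomal acid lipase still contributes there in normal animals, each sample will receive vehicle and 20 µM Lalistat 2 in separate wells. We will report the inhibitor-resistant rate as other acid lipase activity.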